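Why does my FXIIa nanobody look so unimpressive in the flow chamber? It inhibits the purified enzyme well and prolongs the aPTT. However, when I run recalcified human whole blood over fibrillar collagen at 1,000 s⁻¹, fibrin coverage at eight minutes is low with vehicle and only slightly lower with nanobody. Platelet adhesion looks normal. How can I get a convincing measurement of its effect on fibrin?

The usual design leaves out tissue factor (TF) for fear of bypassing FXIIa, but collagen alone then yields so little fibrin that even a good inhibitor looks weak. In short arterial perfusions, fibrin on immobilised TF can remain partly FXIIa-dependent, and inhibition can remove more of it than on bare collagen. Use collagen/TF as your primary surface.

1. Apply two 2 µL drops of collagen I at 50 µg/mL and leave them for an hour. Rinse, cover the downstream spot with approximately 500 pM TF, then block.
2. Try several TF concentrations with vehicle and corn trypsin inhibitor (CTI). More TF brings fibrin forward, and you want most vehicle fibrin to appear between four and eight minutes.
3. From each donor, run vehicle, nanobody, CTI (40 µg/mL in the collection tube), inactivated factor VIIa (1 µM), and CTI plus inactivated VIIa.
4. Recalcify immediately upstream of the chamber, using one volume of buffer containing 63 mM CaCl₂ and 32 mM MgCl₂ per ten volumes of blood.
5. Capture platelet and fibrin images at two-minute intervals. Set the fibrin threshold above the fibrinogen signal on platelets, and log when fibrin first appears.
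6. Within each donor, take Δ = vehicle coverage − inhibited coverage on each spot, and compare spots with Δ(with TF) − Δ(without TF). Give the vehicle values too. Percentage inhibition is unreliable when they are close to background.

In a working assay, TF speeds up fibrin formation, inactivated VIIa suppresses it, and the two blockers together do more than either separately. If CTI has no effect, change the TF coating before judging the nanobody. A reduction on the TF spot is not in itself evidence of off-target activity.

Support for this approach is limited and results differ among laboratories, so let your CTI control show whether it holds in your chamber. Do not assume it extends to venous shear, soluble TF, denser TF coatings or static plasma tests.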